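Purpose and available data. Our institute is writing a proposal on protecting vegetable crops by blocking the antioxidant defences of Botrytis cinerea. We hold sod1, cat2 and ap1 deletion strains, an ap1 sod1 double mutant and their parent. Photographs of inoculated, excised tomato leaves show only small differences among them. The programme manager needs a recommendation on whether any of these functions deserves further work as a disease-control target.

The recommendation will wait for broader infection data. Excised tomato can mask much of the fungus's reliance on detoxification, so these photographs could lead us to abandon a useful target.

1. We will confirm agreement between independent transformants and normal unstressed germination and growth. Generally unfit strains cannot be interpreted.

2. Most importantly, all strains will be tested simultaneously on tomato and attached bean, Nicotiana benthamiana and Arabidopsis. There will be three runs, five plants per host and at least three inoculations per plant and strain.

3. Inoculum will contain 100,000 ungerminated conidia/mL, because pregermination increases oxidant tolerance. Bean and tomato will receive 20 µL droplets in Gamborg's B5 with 25 mM glucose. Arabidopsis will receive B5 with 50 mM glucose and 0.3% agar. N. benthamiana will receive spore-bearing water-agar plugs over 10 µL of bean medium.

4. At 48–60 hours, we will subtract droplet area from infected area and divide by the parent's mean for that host and run. We will also report the fraction of inoculations forming lesions.

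5. The model will contain strain, host and strain × host, accounting for run and plant. If the interaction is supported, effects will be given by host. Any verdict of dispensability will name the assays tested.

6. We will inoculate wild-type and RBOHD activation-impaired Arabidopsis, avoiding the knockout's altered growth and defence hormones. As the parent also benefits slightly, we will calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with a confidence interval. R above one supports preferential, probably partial, rescue.

Functions with reproducible defects will go forward, with rescue supporting the proposed mechanism. The host ranking rests on little evidence and mixes species with detachment and inoculation format. We will therefore pilot our cultivars and compare attached and detached leaves of one species before attributing differences to species.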